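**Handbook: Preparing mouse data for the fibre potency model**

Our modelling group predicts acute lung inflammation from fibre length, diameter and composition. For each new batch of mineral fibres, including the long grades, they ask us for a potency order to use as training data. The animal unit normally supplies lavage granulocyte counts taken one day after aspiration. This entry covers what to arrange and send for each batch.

1. Reserve unlavaged mice at each dose and the same time point. Long fibres can look falsely mild in lavage, possibly because congested regions release few cells.
2. Score coded sections of every lobe for infiltrates, early granulomas and thickening, because damage is patchy.
3. Submit ranks where tissue and counts agree. Label severe lesions with modest counts as unresolved, or the model may learn a reversed order.
4. Send both readouts uncorrected. Evidence for the bias is sparse, and comparing them reveals whether your batch is affected.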